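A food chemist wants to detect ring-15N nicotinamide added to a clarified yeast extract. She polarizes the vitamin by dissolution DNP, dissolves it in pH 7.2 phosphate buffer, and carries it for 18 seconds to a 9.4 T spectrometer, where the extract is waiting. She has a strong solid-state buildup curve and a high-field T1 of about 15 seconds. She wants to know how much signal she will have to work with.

**How much signal will arrive?**

Expect almost none. Between magnets, neutral T1 is only a few seconds, so exp(−t/T1) is tiny.

**What should she change?**

She should transfer in ordinary water at pH 12–13, neutralizing just before acquisition. No protective additive or transfer magnet is needed. Lifetime keeps improving far above the ring pKa of 3.35.

**Would D2O help?**

No. It fails to rescue neutral transfer and lowers T1 and polarization in base. Because results vary between laboratories, she should check her own arriving signal at pH 7, 9 and 13.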